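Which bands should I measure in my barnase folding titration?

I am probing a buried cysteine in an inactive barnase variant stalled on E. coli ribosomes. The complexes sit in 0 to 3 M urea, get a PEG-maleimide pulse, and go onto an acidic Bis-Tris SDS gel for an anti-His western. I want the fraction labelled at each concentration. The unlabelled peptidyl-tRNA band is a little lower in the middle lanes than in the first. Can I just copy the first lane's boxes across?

**Best answer**

No, because copied boxes could miss signal. Peptidyl-tRNA can migrate faster after intermediate urea, despite the SDS, without having been cleaved. Run the titration without PEG-maleimide, and load an RNase A digest of each incubated sample beside it. If the digests form a level row at the free-chain position, the drop depends on the tRNA. If not, check digestion, proteolysis and gel distortion. This control matters because the evidence comes from one protein system. Then box each lane individually and judge unfolding from labelled/(labelled + unlabelled), never from band height.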